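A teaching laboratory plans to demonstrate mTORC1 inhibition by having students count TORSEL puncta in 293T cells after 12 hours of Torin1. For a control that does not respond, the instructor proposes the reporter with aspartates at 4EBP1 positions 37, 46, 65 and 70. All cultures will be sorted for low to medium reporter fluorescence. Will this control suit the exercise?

It will. Reporters altered only at the four major sites can retain a Torin1 response. The alanine version does so across expression levels in 293T cells, although laboratories' results vary and its users should check it themselves. The aspartate version responds mildly, and only at high expression, where the other serines and threonines must also become alanine.

These cultures fall in the range where the aspartate reporter is unresponsive. Use it as proposed, imaging it beside equally fluorescent wild-type cells in the usual vehicle and Torin1 wells.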